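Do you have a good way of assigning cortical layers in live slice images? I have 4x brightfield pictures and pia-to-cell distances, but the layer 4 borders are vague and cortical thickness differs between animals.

Convert each distance to a fraction of the pia-to-white-matter thickness, measured through that cell perpendicular to the pia. Your 4x pictures should be enough for this, and it removes most of the variation between animals.

Then calibrate the borders by fixing a few slices from the same area, age and cutting plane and staining with DAPI, adding VGLUT2 to mark layer 4 in primary sensory cortex. Express those borders as fractional depths too, which largely cancels shrinkage, and apply the averages to your live images. If your manipulation could alter lamination, calibrate each group separately. Without spare tissue, atlas borders are a reasonable substitute.

Flag cells within about 30 to 50 µm of a border, and check that your conclusions hold without them.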